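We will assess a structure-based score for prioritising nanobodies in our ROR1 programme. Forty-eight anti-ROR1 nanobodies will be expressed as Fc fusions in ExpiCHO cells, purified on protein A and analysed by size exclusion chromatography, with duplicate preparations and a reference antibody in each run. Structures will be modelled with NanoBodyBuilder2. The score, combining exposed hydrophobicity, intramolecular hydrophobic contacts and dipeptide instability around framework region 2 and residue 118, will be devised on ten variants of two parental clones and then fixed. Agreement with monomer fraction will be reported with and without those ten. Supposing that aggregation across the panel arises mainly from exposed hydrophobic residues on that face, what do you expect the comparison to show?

The obvious expectation is that nanobodies scored as more aggregation-prone will have lower monomer fractions. Framework region 2 and residue 118 lie on the face that would pack against a light chain in a conventional antibody. If exposed hydrophobic residues there drive most of the aggregation, the score measures the relevant property, and its contact term should help recognise when CDR3 folds over and shields them. Agreement will probably look best with the ten development variants included, since the score was devised on them.

Could the relationship be peculiar to a collection raised entirely against ROR1? For that to happen, ROR1 binding would have to select for some other cause of aggregation that happens to track the score, such as a sticky binding loop inherited alongside a particular framework. But aggregation in this panel is taken to arise mainly from the scored face itself, so the link would be causal. ROR1 is also absent from the purification and chromatography, and self-association through a hydrophobic surface works the same way whatever the nanobody recognises. A shared antigen could narrow the range of sequences, but that would tend to weaken a correlation. Finally, the score is meant to prioritise ROR1 nanobodies, so these are the right molecules on which to test it. Performance against other targets is a separate question that this programme does not need answered.

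The straightforward expectation therefore holds. The comparison should show monomer fraction falling as predicted aggregation risk rises, both across all 48 and, probably somewhat less tightly, across the 38 that played no part in devising the score. Imperfect CDR3 models and variation between preparations will add scatter, so the exact strength cannot be forecast. The result for those 38 is the one to use in deciding how much weight the score deserves when ranking further ROR1 candidates.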